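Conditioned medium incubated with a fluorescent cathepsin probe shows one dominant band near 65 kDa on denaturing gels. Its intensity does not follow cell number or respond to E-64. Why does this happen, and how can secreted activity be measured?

The band is almost certainly serum albumin. Medium with 10% FBS contains roughly 2 to 3 mg/ml, so even slight nonspecific labeling can outshine secreted cathepsins, regardless of cell number or E-64. Some non-quenched Cy5 cathepsin probes label albumin without using their warhead, and the signal survives denaturing gels, so an inactive control probe can show it too. Finding the same band in probe-treated medium that has never seen cells confirms the source.

To measure secreted activity:

- Wash the cells three times with PBS and condition for 6 to 24 hours in serum-free medium without BSA or albumin-containing supplements.
- Spin out cells and debris, then concentrate 20 to 50 fold in the cold on a 10 kDa filter. This also concentrates any remaining albumin, so the washes matter.
- Exchange promptly into 50 mM acetate, pH 5.5, with 5 mM DTT and 1 mM EDTA, since several cathepsins are unstable at neutral pH.
- Label with about 1 µM probe for 30 to 60 minutes at 37 °C, with and without a 30 minute pretreatment with 10 to 20 µM E-64.
- Quantify the E-64-sensitive bands at roughly 20 to 35 kDa, normalize to cell number and check LDH release to exclude leakage from dying cells.

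If the signal is weak, immunoblot the concentrate, because much secreted cathepsin is proenzyme that labels poorly. If the cells need serum, immunoprecipitate the cathepsin after labeling, or measure E-64-sensitive Z-FR-AMC cleavage against an unconditioned medium blank. A quenched probe such as GB119 should also give less albumin signal, though it favors cathepsin L and may miss B.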